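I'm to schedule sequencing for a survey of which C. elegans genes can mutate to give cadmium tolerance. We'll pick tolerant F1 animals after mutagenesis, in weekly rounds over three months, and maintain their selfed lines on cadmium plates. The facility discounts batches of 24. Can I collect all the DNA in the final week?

Waiting means many generations of growth, during which inherited material can drop out, especially if it costs offspring. Some root bacteria lose marker plasmids while multiplying, and are then undercounted.

I could undercount genes. A tolerant F1 may carry two recessive loss-of-function alleles, both heterozygous. Once one is homozygous and sufficient, a partner in an essential gene can be purged. I don't know how common that is, but with nothing maintaining it, carriers fall to about 6% in five generations.

I'll batch the sequencing but collect as we go, freezing each founder's first descendants and saving their DNA. Those unbackcrossed samples will go in with the parent, and I'll keep heterozygous calls, even for lines that breed true and are rescued by one gene.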